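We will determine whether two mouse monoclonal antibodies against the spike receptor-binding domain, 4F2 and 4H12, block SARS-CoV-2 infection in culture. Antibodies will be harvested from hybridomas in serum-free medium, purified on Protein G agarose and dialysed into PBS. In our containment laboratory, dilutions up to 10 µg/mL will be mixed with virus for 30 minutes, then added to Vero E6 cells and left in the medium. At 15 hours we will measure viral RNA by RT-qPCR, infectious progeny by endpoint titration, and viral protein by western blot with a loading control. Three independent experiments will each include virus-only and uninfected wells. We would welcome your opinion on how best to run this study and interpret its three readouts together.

A false claim of neutralisation could arise if the antibody preparations harmed the cells, since neither virus-only nor antibody-free uninfected wells would reveal that. Toxicity would have to be substantial to mimic a tenfold or greater fall in virus. That is unlikely with at most 10 µg/mL of Protein G-purified, dialysed IgG over 15 hours. Serious cell loss would also show in the monolayer and in protein or host RNA recovery. An antibody-only viability well is an inexpensive confirmation.

A less visible step is the transfer of antibody into the endpoint titration. Antibody left in the medium can bind progeny and neutralise it in the assay plate, even though the original cells produced it normally. This could appreciably exaggerate the titre reduction, especially at low sample dilutions. However, it requires an antibody that really neutralises, and it cannot lower RNA or protein inside the original cells. It therefore affects the apparent potency more than the yes-or-no answer. Washing parallel wells and collecting progeny in antibody-free medium would show its size.

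The western blot could mislead if an anti-mouse secondary detected residual antibody heavy chain near 50 kDa, close to nucleocapsid. Washing the cells and using a rabbit primary should make this negligible.

The study is sound and should establish whether either antibody blocks infection. Use a fixed inoculum, an irrelevant mouse IgG prepared the same way, and washed cell lysates for both RNA and protein, with viral RNA normalised to a host transcript. Concordant, dose-dependent falls in all three readouts, with intact monolayers, indicate neutralisation. Estimate potency from cellular RNA, use the blot as corroboration, and expect the titre to fall furthest. A fall in titre alone suggests carried-over antibody acting on progeny, while no change in any readout means no detectable neutralisation up to 10 µg/mL.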